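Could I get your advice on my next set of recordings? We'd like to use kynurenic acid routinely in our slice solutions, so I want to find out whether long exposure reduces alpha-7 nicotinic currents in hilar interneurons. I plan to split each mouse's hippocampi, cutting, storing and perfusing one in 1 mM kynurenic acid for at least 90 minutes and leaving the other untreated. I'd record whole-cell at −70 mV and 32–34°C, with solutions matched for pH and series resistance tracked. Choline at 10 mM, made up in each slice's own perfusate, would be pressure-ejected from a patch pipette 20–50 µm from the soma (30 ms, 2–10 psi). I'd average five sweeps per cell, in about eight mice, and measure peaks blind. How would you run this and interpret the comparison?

Splitting each animal's hippocampi controls for differences between mice, and making choline in each slice's perfusate prevents the puff from diluting the drug. Since the comparison is between cells, the main question is what else could differ between the groups.

Agonist delivery is one candidate. Alpha-7 peaks depend strongly on how quickly choline arrives, and the proposed pressure and distance ranges could change them substantially. Random variation would only add scatter, but adjusting each puff until the response looks good could erase a real reduction. Fixed settings remove that risk.

Cell survival is another. Hilar neurons are vulnerable to excitotoxicity during slicing, so kynurenic acid may preserve cells that would otherwise be lost. To conceal a strong block, however, the rescued cells would have to dominate the sample and carry several times more current, which is unlikely. A modest shift is possible, and it would limit a claim about receptor mechanism more than a decision about routine use.

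Spontaneous glutamatergic currents will also be present mainly in untreated slices. They should contribute little to averaged, puff-locked peaks unless responses are very small.

The design is therefore suitable for the practical question. Use one pipette size, pressure and distance, such as 5 psi at 30 µm, with about 30 seconds between puffs. Alternate hemispheres and recording order, match cell depth and time since slicing, and select interneurons before testing choline, excluding mossy cells. Retain nonresponders, record capacitance, and confirm the current with methyllycaconitine in both groups. Compare the paired mouse averages as a treated-to-untreated ratio. A ratio clearly below one means that the protocol reduces the recorded alpha-7 currents, although it does not separate acute block from an effect of long exposure. A ratio near one supports routine use, provided its confidence interval excludes a loss large enough to matter.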